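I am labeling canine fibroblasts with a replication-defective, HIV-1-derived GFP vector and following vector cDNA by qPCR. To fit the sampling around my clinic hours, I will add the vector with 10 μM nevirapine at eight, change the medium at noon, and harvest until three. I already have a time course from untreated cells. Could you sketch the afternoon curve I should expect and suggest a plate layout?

Vector cDNA synthesis in cells can stay suppressed for hours after nevirapine leaves the medium. Sketch a flat or gently rising line, shallower than your untreated culture's initial rise, with late products furthest behind. A catch-up burst would require stalled particles to remain competent and resume promptly, and neither is assured. The evidence is narrow and the cause unsettled, so measure recovery in your fibroblasts.

Plate untreated, pulsed and continuously treated wells, and change all their media at noon, restoring drug to the last group. Those wells reveal synthesis leaking through the block. Assay early and late cDNA at noon, hourly afterward and the next day. Stopping at three could leave you unable to tell delay from permanent loss.

Divide every value by one untreated reference, because scaling each curve to its own peak conceals a shortfall. Then compare the pulsed slope with the untreated initial slope. Call noon the start of synthesis only if the pulsed wells promptly approach that rate and pull away from the continuously treated wells.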